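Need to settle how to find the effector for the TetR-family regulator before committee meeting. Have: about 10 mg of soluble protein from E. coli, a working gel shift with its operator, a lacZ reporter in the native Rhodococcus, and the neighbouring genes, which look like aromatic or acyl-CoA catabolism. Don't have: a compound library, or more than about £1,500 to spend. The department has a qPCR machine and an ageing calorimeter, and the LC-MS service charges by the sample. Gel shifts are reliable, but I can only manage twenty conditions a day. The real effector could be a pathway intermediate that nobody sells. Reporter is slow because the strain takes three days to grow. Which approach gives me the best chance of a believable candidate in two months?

I'd use the regulator to fish its effector out of Rhodococcus extract, with a small screen of purchased compounds alongside. That covers intermediates nobody sells, and your gel shift can identify active samples before you pay for LC-MS.

1. In week one, sketch the likely pathway and spend about £450 on 15 to 20 substrates, intermediates and analogues, including two or three CoA esters. Get an LC-MS quote and reserve about £800.
2. Screen these by thermal shift on the qPCR machine, using 5 µM protein, 5× SYPRO Orange and 0.1 to 1 mM compound in 20 µL. This takes under 1 mg. Also test them by gel shift, with just enough protein to shift most of the probe.
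3. Meanwhile, test the cheap substrates on the reporter in one parallel batch, using a non-repressing carbon source. Induction without binding suggests that the effector is a downstream metabolite.
4. In weeks three and four, extract induced and uninduced cells with cold acetonitrile, methanol and water (40:40:20). Remove the solvent, redissolve and test for operator release, with an unrelated repressor and operator as a control if available. Keep extracts cold and slightly acidic, since CoA esters hydrolyse in alkali.
5. In weeks five and six, incubate active extract with 0.5 mg of regulator, capture it on nickel resin if His-tagged or by rapid desalting, and release ligands with methanol. Submit duplicates of this, an uninduced pull-down, a no-protein control and protein alone. Ask for accurate mass and fragmentation, mentioning CoA esters.
6. Use the last fortnight for a gel shift dose response against an inactive analogue. Save calorimetry for the winner, as it uses much more protein.

If extracts are inactive, make candidate CoA esters from the acids with a CoA ligase, ideally the cluster's own, and test the reactions against no-ATP controls. Knocking out a pathway enzyme to accumulate the intermediate is the longer-term fallback.

Even without a standard, an enriched mass that fits the pathway, from an extract that releases the operator, is a believable committee result.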